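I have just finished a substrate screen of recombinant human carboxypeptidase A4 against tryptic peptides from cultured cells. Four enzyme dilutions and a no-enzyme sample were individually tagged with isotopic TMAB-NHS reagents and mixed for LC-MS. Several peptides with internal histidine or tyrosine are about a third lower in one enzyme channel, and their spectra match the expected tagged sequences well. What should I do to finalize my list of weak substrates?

Leave those peptides off it. Contaminants in an individual TMAB reagent can iodinate His and Tyr or cyanylate Cys, shrinking a correctly identified peak without any cleavage.

Rerun the search with single and double iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da). Then withdraw every Cys-, Tyr- or His-containing sequence from quantification, whether it fell, rose or stayed level. That includes unmodified forms, which bear the loss even when side products escape detection. Call substrates from what remains, probably about half the library, and describe those three residues as untested.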